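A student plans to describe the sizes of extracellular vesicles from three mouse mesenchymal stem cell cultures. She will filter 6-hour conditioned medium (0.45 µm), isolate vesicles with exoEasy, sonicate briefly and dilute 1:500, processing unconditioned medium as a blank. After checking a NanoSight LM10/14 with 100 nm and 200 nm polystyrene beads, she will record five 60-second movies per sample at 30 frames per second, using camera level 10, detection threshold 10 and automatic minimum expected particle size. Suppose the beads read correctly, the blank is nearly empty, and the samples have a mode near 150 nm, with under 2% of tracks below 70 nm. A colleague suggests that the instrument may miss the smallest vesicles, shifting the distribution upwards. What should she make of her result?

Nanoparticle tracking is validated on uniform, strongly scattering beads, and it can size only particles bright enough to follow. Polystyrene has a refractive index near 1.59, whereas vesicles are roughly 1.37 to 1.40, close to water at 1.33. A vesicle therefore scatters roughly 15 to 40 times less than an equally sized bead. Scattering also falls approximately with the sixth power of diameter, making a 50 nm vesicle several hundred times dimmer than a 150 nm one.

At a moderate camera level and detection threshold 10, most vesicles below roughly 70 nm, and probably many somewhat larger ones, will go untracked. This loss is large enough to matter, because even an abundant small population could yield under 2% of tracks. The beads verify sizing of bright particles and the blank excludes medium background, but neither tests sensitivity to small vesicles. The automatic size setting cannot recover invisible particles.

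The colleague is right. She should report 150 nm as the mode of detected particles in this preparation at these settings, with the true distribution probably lying lower. She cannot conclude that vesicles below 70 nm are rare. A higher camera level and lower threshold may expose the bias, but measuring the missing fraction requires another method, such as cryo-electron microscopy.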